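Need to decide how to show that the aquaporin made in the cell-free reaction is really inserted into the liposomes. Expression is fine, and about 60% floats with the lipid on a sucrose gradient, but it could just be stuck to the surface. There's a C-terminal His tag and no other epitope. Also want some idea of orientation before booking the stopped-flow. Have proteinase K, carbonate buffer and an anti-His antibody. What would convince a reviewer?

I'd make the case with carbonate-resistant flotation, protease protection and water transport together. The first two support insertion, but stopped-flow is the strongest evidence. I can book it now, since aquaporins conduct water both ways and orientation won't decide whether it works.

- For extraction, I'll treat the floated liposomes with 0.1 M sodium carbonate, pH 11.5, for 30 minutes on ice, then float them again and quantify each fraction. Pelleting would confuse aggregates with inserted protein. I need a reaction without liposomes and one with liposomes added after stopping translation, which is my control for surface sticking.
- For protection, I'll use liposomes that haven't seen carbonate, since it can open vesicles. I'll compare no protease, proteinase K, and proteinase K with 1% Triton X-100, starting at 100 µg/mL for 30 minutes on ice in iso-osmotic buffer. I'll stop with 5 mM PMSF and load promptly, without boiling, which can aggregate aquaporins.
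- For orientation, I'll quantify those digests by anti-His blot against a dilution series. Both termini normally lie on the same side, so signal that survives protease but disappears with Triton estimates the fraction with its termini inside. Insertion from outside may well leave most tags exposed, so losing the signal wouldn't mean insertion failed. A silver-stained Tricine gel should show whether a protected core remains.
- For function, I'll compare shrinkage rates after a sucrose jump of about 200 mOsm at 10 °C against size-matched liposomes from a mock reaction. Faster shrinkage with a low activation energy, around 5 kcal/mol versus over 10 for bare lipid, would be convincing. An inactive pore mutant would strengthen it further.

Folded aquaporins can resist protease even in detergent, so if the tag survives with Triton, I can't call it inward-facing. My fallback is to compare anti-His binding to intact and permeabilized vesicles. Either way, I'll report orientation as approximate, because leaky vesicles inflate the outward-facing fraction.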